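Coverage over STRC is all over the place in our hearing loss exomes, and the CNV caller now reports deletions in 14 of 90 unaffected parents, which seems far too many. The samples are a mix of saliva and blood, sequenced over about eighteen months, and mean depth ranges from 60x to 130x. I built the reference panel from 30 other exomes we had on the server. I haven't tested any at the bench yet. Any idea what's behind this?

My best bet is a mismatched reference panel, made worse by STRC's nearly identical pseudogene, STRCP1. Deletion carriers make up roughly 1 to 2% of the population, so 14 of 90 is suspicious, but some may be real because parents of children with hearing loss are enriched for carriers.

1. The panel may differ from your samples in capture kit, batch or processing. Rebuild it from at least 30 unrelated exomes with the same kit and pipeline, ideally from the same runs. Your own parents will do, provided you exclude the test sample's relatives and suspected carriers.

2. Reads may be ambiguous between gene and pseudogene. Much of STRC gets low mapping quality, so small differences in read length, insert size or filtering can mimic deletions. Restrict counting to uniquely mappable targets and compare depth at bases that distinguish the two copies, remembering that gene conversion can distort these.

3. Saliva and blood may capture differently, or some libraries may simply be noisy. If calls follow sample type, use separate panels, and flag samples with excess CNVs across the exome.

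The quickest check is to plot normalized depth across CKMT1B, STRC and CATSPER2 for all 90, colored by batch and sample type. The common deletion usually takes out CATSPER2 too, with informative targets at about half depth and no true heterozygous SNPs within it. Artifacts tend to be patchy and cluster by batch. Look at the children as well, since a child with a convincing homozygous deletion strongly supports the calls in both parents.

Then test the 14, plus a few negatives and a known carrier if you have one, by MLPA or droplet digital PCR with probes specific to STRC. Do this before reporting any of them, and keep it as your screen if the exome calls stay unstable. For children with one confirmed deletion, sequence the remaining allele by long-range PCR, because exomes miss variants there too.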